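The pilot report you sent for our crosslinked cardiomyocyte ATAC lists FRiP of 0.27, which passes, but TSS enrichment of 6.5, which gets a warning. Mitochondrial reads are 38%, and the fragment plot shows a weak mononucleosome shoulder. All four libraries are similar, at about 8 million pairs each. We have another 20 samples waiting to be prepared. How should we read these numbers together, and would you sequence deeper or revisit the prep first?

I'd revisit the prep before committing the other 20, starting with tagmentation temperature. Together, the numbers suggest real accessibility signal with weak promoter enrichment and many wasted reads. Deeper sequencing would find more peaks, but wouldn't improve TSS enrichment or the mitochondrial fraction.

FRiP and TSS enrichment can disagree because FRiP depends on peak calling, and is inflated if mitochondrial reads are counted. The TSS score depends on the annotation, and 6.5 is usable for human but low for mouse by ENCODE standards. Eight million pairs is enough to judge it, and four similar libraries point to the protocol.

If you tagmented at the usual 37°C, try 55°C for 30 minutes. In formaldehyde-fixed nuclei this can raise TSS enrichment by about half while barely moving FRiP, though cardiomyocytes may respond differently. It costs more mitochondrial reads and a little enhancer coverage, so 37°C may still suit enhancer work. Keep unfixed nuclei at 37°C, since heat lowers their enrichment.

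The modest enrichment and weak shoulder could also reflect crosslinking that is too heavy or incompletely reversed. If the remaining samples aren't fixed yet, try unfixed nuclei or 0.1 to 0.5% formaldehyde for five minutes, quenched with glycine. Reverse any crosslinks overnight at 65°C with SDS and proteinase K.

Next is incomplete lysis, which leaves plenty of mitochondria in cardiomyocytes. Use Omni lysis with 0.1% NP-40, 0.1% Tween-20 and 0.01% digitonin, dounce gently, and check under the microscope for free nuclei. An iodixanol cushion helps if debris persists. Last is the enzyme ratio. Replot fragment sizes without mitochondrial reads, which can mask the shoulder. Mostly short fragments then suggest too much Tn5 or damaged nuclei, while mostly long ones suggest too little.

To separate these, split one spare sample into the current prep and cleaner nuclei, each at both temperatures, plus cleaner nuclei with half and double the Tn5, using 50,000 counted nuclei each. Add a lighter fixation if possible, and sequence to about 5 million pairs. I'd look for clearly better TSS enrichment and good coverage of your target elements. Mitochondrial reads below 20% would be ideal, but fixed preps often stay well above that.

If nothing improves, the current prep should still detect strong differences. Provided duplication among nuclear reads is low, sequence 60 to 80 million pairs per sample to allow for the losses. If you do change the prep, even just the temperature, remake the first four or leave them out of the comparison.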